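Things we call inactive are often active enough to spoil a measurement. One chloride channel mutant is used because its slow gate supposedly stays open, leaving the fast gate to be studied alone. Yet the slow gate keeps closing, and its brief closures get blamed on the fast one.

Or take the enzyme tPA, packed inside freeze-dried lipid vesicles. People assume it can do nothing until detergent releases it. But it already cuts small substrates, so it gets counted as lying outside. Different mechanisms, and the same untested assumption of silence.

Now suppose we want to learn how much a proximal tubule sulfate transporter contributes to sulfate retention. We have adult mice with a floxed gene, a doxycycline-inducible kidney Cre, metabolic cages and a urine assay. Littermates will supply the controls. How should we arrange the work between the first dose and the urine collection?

We must choose a day on which to call this transporter absent. Molecules made before deletion could carry on, like that gate and that packaged enzyme, and we would underestimate their job. Our leftovers, at least, should decay.

How quickly? The amino acid transporter LAT4 outlasts its mRNA by weeks, especially in cortex. For our protein that is only a suspicion, so blot cortex separately at two, four and five weeks, seeking about 90% loss. Pencil in doxycycline on days 0–10 and 28–30, with collection at five weeks. And since LAT4's defect shows best on a high-protein diet, try the corresponding challenge here by including a sulfate-loaded group.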